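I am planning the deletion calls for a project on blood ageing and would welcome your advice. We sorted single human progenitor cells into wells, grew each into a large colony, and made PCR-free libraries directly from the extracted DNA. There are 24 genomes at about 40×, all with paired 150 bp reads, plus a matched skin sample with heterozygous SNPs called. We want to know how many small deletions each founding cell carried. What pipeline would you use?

A standard somatic pipeline with a matched normal will serve you well.

Special handling is needed when a lone cell's genome has been amplified by MDA. That reaction creates chimeras resembling deletions, so candidates are screened for agreement with a nearby SNP. Misaligned reads can then wrongly veto real events, and one must tolerate a stray reference read and fit a support cutoff for each cell. Your libraries came straight from colony DNA. With no MDA chimeras to screen out, you need no linkage veto, and an occasional misaligned read merely nudges an allele fraction.

1. Align the reads, mark duplicates, and check coverage, sample identity and contamination.

2. Confirm that each colony had one founder. Its somatic substitutions in diploid regions should show a main peak near an allele fraction of 0.5. Set aside mixed colonies.

3. Run a somatic indel caller that performs local assembly, using skin as the normal. Add a split-read and paired-end caller if you want longer events too.

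4. Use the usual filters for mapping quality, strand bias and recurrent repeat artifacts. Remove inherited deletions and sites poorly covered in skin. Inspect calls shared between colonies before discarding them, since they may reflect common ancestry.

5. Keep deletions whose read counts fit a variant present throughout the colony. That means roughly half the reads at diploid sites, allowing for some reference bias, or nearly all on a single-copy sex chromosome. Much lower fractions suggest noise or mutations acquired in culture.

6. Review a selection of alignments, and confirm important calls by PCR and sequencing of leftover DNA.

7. Divide each count by the callable fraction of the genome, and adjust for sensitivity estimated from inherited heterozygous deletions of similar size.

You can use all callable sequence, whether or not a SNP happens to lie nearby.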